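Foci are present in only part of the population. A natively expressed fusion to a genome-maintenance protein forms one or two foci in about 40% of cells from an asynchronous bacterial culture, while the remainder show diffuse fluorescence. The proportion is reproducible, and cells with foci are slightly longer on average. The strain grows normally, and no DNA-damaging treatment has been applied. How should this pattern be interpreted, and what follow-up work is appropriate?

This pattern is most likely normal and reflects recruitment during part of the cell cycle, probably replication. The greater length of cells with foci fits that interpretation. Spontaneous repair is an alternative, since it can also delay division. Faint foci may also be background, because weakly expressed free fluorophore can form similar spots at fork-like positions. This varies between setups, so check the fluorophore alone under the same expression signals.

Plot focus frequency and position against cell length in the existing images. Then add a replisome marker, such as tagged DnaN, and image every three to five minutes. Foci that recur at the same stage each generation indicate cell-cycle control, and colocalisation with loss in non-replicating cells supports replication dependence. Sporadic foci followed by delayed division favour repair, which an SOS reporter can test.

Treat only the excess over the fluorophore control as detectable binding, remembering that dim or brief foci will be missed. If the tag can dimerise, confirm the pattern with a monomeric one.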